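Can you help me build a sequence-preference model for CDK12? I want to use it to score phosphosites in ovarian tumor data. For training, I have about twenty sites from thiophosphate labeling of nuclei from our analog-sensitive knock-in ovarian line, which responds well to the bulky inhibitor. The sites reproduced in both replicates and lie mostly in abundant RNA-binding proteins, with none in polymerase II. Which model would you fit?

Rebuild the training set first. Few sites and no polymerase II suggest weak labeling, which inhibitor sensitivity does not exclude, so your model could mostly learn what is easy to detect. Express additional tagged analog-sensitive CDK12 in that line, verify the increase by immunoblot, and confirm cyclin K binding by immunoprecipitation. Then relabel alongside negative controls. Recovery may rise severalfold, but evidence is limited, so check for stronger specific labeling by blot and search for polymerase II's noncanonical repeats. Before fitting, compare hits with inhibitor responses at endogenous expression, since excess kinase can add spurious targets.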